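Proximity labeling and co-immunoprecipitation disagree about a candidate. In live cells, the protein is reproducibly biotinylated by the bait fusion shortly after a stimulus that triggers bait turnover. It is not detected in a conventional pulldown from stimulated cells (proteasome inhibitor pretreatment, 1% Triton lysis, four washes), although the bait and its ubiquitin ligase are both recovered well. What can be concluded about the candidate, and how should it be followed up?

The candidate probably comes close to the bait after stimulation, but neither result establishes or excludes binding. Proximity labeling records encounters within roughly 10 nm, whereas co-IP requires a complex to survive dilution, detergent and washing. Good recovery of bait and ligase shows only that their association survives.

A transient or detergent-sensitive interaction is my first bet. Alternatively, the candidate may be Triton-insoluble or simply a neighbor. The pretreatment is also a suspect, because proteasome inhibition can weaken one partner's binding while improving recovery of the bait and another partner, though how often is unknown. I would follow up in this order:

1. Blot the input, pellet and unbound fractions. If the candidate is in the pellet, change the extraction, using nuclease and salt for chromatin or dodecyl maltoside for membranes. If it is barely detectable anywhere, scale up or use targeted MS.
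2. Repeat the IP with and without inhibitor side by side, each with unstimulated and IgG controls. Harvest early, at the time of peak labeling, and use 1% digitonin with two quick washes. Compare candidate signal relative to recovered bait. If the inhibitor lowers it, repeating the labeling with and without inhibitor will check the effect in live cells.
3. In parallel, crosslink before lysis, without inhibitor. At the same time point, treat cells in PBS with 0.5 to 1 mM DSP for 30 minutes on ice, quench with 20 to 50 mM Tris, and lyse without reducing agent. Include the same controls. Stimulus-dependent recovery that needs crosslinking or milder detergent supports a labile complex.
4. Test for a bystander using the labeling enzyme alone, targeted to the same compartment at similar expression. Equal labeling argues for shared location. A degradation-resistant bait mutant or brief E1 inhibition will show whether recruitment depends on ubiquitination.
5. Deplete the candidate and measure bait ubiquitination and half-life, with a rescue. Less ubiquitination places it at or before the ligase, while accumulation of ubiquitinated bait suggests extraction or delivery to the proteasome.

If capture still fails, NanoBRET can follow the association in live cells. For now, describe the candidate as showing stimulus-dependent proximity, with binding undetected in Triton lysates of proteasome-inhibited cells. Claiming direct binding would take purified proteins or a mapped interface.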